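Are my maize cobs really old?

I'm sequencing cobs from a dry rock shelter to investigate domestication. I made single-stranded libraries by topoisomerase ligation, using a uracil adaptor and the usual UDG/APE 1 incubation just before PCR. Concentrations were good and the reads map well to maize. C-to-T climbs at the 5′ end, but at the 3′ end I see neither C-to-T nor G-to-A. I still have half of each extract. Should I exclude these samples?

Don't exclude them yet, because your dimer digestion is the first suspect. UDG can't distinguish adaptor uracil from deaminated cytosine in maize. Your copied strand is still unfinished when the enzymes act, and this preparation can lose its 3′ C-to-T with no obvious effect on concentration or mapping. Why the 5′ signal survives is unknown. The absent G-to-A is normal, as that pattern belongs to double-stranded libraries.

Remake one library from leftover extract with no UDG or APE 1. To keep dimers down, reorder your short first adaptor with a dSpacer in the uracil's position, a 5′ phosphate and HPLC purification. Ligate, extend with Taq, join the second adaptor and clean up. Start the PCR program with five minutes at 72°C, ahead of any denaturation, and use a polymerase that tolerates uracil. Bring along a blank and several template dilutions, because very small inputs may give more dimers than you're used to.

This effect hasn't been widely tested, so compare the old and new plots after a small run. C-to-T returning at the 3′ end would implicate the preparation.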